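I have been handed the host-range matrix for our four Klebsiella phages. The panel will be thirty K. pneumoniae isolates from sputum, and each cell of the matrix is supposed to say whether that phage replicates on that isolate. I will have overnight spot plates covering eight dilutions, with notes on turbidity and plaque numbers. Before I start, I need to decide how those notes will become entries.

Most people would mark plaques as positive and everything else as negative. That could lose me hosts, because some clinical K. pneumoniae giving only an opaque zone amplify phage in broth. I cannot call every zone positive either, since most such isolates do not.

So each zone-only pair gets an exponential LB culture at 0.1 phage per cell, held for 24 hours at 37 °C and 110 rpm. I will compare the starting titre with the final cell-free titre, counting on the propagation strain. My controls will be phage in LB alone, isolate alone, and phage on its propagation strain. No amplification in the last means a rerun, and plaques from the isolate alone mean identifying the progeny before I score.

I will not demand tenfold, as rises can be smaller. An increase in independent repeats beyond titration error and the cell-free change seems a fair threshold, though it leaves open which phage population grew.

Those pairs will get their own entry, "amplifies in broth". The others will read "no amplification detected under these conditions".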